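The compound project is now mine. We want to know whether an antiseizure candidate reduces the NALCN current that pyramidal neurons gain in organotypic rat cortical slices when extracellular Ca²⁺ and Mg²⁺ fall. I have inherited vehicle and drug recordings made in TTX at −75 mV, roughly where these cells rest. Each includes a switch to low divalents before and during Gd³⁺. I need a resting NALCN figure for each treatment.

What else could be inside that subtraction? Low divalents can evoke a voltage-dependent outward current in neocortical neurons, and Gd³⁺ removes it along with NALCN. A drug that enlarged it would look like a NALCN inhibitor. It is poorly characterized, so I need to look for it in our slices.

I will keep TTX on, disable leak subtraction, and step from −100 to −50 mV in 10 mV increments. For every cell I want D(V), the change on lowering divalents minus the change that persists in Gd³⁺. Reversal well negative of 0 mV would tell me that the inherited readings are mixed.

In that case I will work from −100 mV, where interference should be least, provided D(V)/V has plateaued there. With NALCN reversing at 0 mV, my resting estimate is 0.75 × D(−100), which I will tabulate next to the measured D(−75).

I must not call this the most NALCN could contribute. I am assuming fixed conductance, whereas heterologously expressed NALCN can lose conductance at negative voltages, which would leave me low. I will look for decay during the steps, though finding none will not settle it.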